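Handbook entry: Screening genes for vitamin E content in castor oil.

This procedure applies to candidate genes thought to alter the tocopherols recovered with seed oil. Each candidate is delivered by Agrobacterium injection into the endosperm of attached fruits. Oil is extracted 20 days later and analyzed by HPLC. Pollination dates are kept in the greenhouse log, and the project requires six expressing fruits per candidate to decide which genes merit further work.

1. **Book injections for about 40 days after pollination.** Oil is then forming fastest. An earlier start seems to offer more influence over composition, but almost no seeds treated at 20–30 days last another 20 days.
2. **Allow for losing 50–60% anyway.** Inject a number equal to fruits required ÷ (survival × expressing fraction). Six fruits, with survival of 0.4 and an assumed expressing fraction of 0.5, call for 30.
3. **Keep the inoculum dilute.** Pellet a culture at optical density 0.2 and restore its volume with MS medium containing 30 g/L sucrose and 100 µM acetosyringone, which promotes gene transfer.
4. **Pierce the seed twice with a 0.33 mm needle, then infiltrate about 300 µL.** The extra opening relieves pressure. The loss allowance already assumes this precaution.
5. **Collect after 20 days and verify expression.** Compare tocopherols and abortion against empty-vector fruits of matching age, since uneven survival can distort rankings.
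6. **Check the schedule on your own plants.** It is only lightly tested and was chosen for fatty acids. Follow injections at 35, 40 and 45 days to harvest, and adopt the earliest that supplies enough expressing fruits.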